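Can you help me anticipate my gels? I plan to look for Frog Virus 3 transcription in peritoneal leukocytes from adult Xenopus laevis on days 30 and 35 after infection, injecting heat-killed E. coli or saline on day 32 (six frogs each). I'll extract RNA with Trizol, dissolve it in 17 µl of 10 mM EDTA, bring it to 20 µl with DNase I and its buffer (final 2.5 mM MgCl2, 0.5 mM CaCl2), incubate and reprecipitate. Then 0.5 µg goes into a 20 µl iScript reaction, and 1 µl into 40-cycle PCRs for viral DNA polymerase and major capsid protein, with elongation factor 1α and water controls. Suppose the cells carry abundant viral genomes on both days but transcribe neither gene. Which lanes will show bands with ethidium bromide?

Expect polymerase and capsid bands in the infected samples on both days, in both the E. coli and saline groups, even though neither gene is transcribed. Elongation factor 1α will appear in every cell sample, and the water lanes should be blank.

The deciding question is whether viral DNA reaches the PCR. Trizol removes most DNA but routinely leaves some, so you depend on the DNase. Your 17 µl of 10 mM EDTA becomes 8.5 mM in 20 µl, against only 3 mM magnesium and calcium combined. EDTA binds these ions one to one, leaving almost none free, and DNase I will be essentially inactive.

Reprecipitation then recovers the DNA with the RNA while removing most of the EDTA, so reverse transcription and PCR work normally. Each PCR receives the equivalent of 25 ng of RNA, and 40 cycles can reveal roughly tens of DNA copies, which carryover from abundant genomes should easily exceed. These viral genes lack introns, so the products will be exactly the size expected from cDNA. Neither of your controls would expose this.

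Dissolve the RNA in nuclease-free water instead, and add EDTA only after digestion. Run a control without reverse transcriptase for every sample, and count a viral band as transcription only when its matching control is blank.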